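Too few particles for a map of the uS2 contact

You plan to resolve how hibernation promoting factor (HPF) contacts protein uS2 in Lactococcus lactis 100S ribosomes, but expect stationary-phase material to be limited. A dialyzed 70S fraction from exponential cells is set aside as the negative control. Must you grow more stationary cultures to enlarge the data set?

Examine the intended control first. In at least one strain of this species, that fraction carries abundant dimers on grids and can supply about half as many usable ones per micrograph as the stationary 100S fraction. Assuming it is monomeric can both spoil the control and waste particles.

On a trial grid, inspect a few hundred ribosomes away from crowded patches. Count pairs that meet through their 30S subunits, and check that interface by 2D averaging.

If such pairs are scarce, keep the control, note its background and grow more stationary cells.

If they are plentiful, find a new control, starting with a mutant missing HPF or its C-terminal domain. Dimers from the two fractions are reported to share 2D and 3D classes, so classify yours together while tracking their origins. Pick by hand if automatic picks land off center or monomers persist. A sharper uS2 contact is not assured, so weigh the added imaging and picking time. If you can afford it, collect from both fractions and merge the sets when they mix across classes.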